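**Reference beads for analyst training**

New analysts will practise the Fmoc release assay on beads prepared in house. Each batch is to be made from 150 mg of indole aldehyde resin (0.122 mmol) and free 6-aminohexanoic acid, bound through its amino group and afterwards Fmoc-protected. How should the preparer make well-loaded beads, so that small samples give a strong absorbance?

1. Dissolve 2.43 mmol amino acid in 7.5 mL glacial acetic acid, since it barely dissolves in THF or dichloromethane.
2. Add this to the resin and 5 g of 3 Å sieves in 5 mL anhydrous methanol. Never substitute trimethyl orthoformate: it looks better suited to acid but sacrifices about two-thirds of the loading.
3. Shake horizontally (37 °C, 18 hours) to form the imine.
4. Decant, rinsing the sieves with the supernatant to recover beads.
5. Stir the suspension with 229 mg NaBH3CN in 2.5 mL anhydrous methanol (room temperature, 18 hours). Vent in a hood, because reduction releases hydrogen and possibly HCN.
6. Remove dust with methanol, sending all liquids to cyanide waste.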